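Unabsorbed carbohydrate from a concentrated milk drink holds water in the bowel. Scoring rehydration as intake minus urine counts that water as retained, even when it leaves in stool, and so favours the stronger drink.

In dilute benzene-degrading cultures, early nitrite production gets converted into benzene consumed. Yet nitrite can appear while benzene is untouched, probably through microbes using vitamins. Both totals include something besides their target.

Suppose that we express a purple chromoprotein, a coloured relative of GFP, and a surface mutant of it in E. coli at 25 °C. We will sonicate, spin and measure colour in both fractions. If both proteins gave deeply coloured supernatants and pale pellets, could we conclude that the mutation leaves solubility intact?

This inference also assigns a whole signal to one source.

| Total | Intended | Also counted |
|---|---|---|
| Intake minus urine | Retained water | Stool water |
| Early nitrite | Benzene use | Probably vitamin use |
| Supernatant colour | Dissolved protein | Possibly dispersed aggregates |

A damaging mutation could therefore look harmless. Fluorescent proteins can aggregate without going dark, and sonication can transfer them to the supernatant, probably by fragmentation. Reports are mixed even for them, so for chromoproteins this is a suspicion to test.

Record "extractable by sonication, solubility undetermined". Then split fresh cultures, including soluble mEGFP. Sonicate half, and rock half in mild detergent (B-PER, 4 mL per gram, 15 minutes). Spin above 20,000 × g and compare the fractions extracted. If the control extracts fully both ways but the mutant needs sonication, suspect aggregation and judge by the detergent result.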